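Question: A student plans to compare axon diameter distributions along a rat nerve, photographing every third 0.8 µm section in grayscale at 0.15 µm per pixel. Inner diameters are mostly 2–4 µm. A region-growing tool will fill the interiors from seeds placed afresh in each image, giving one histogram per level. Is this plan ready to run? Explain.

Model answer: Resolution is the obvious concern, but a 2 µm axon spans about thirteen pixels, which is enough.

Widely spaced images of small objects also invite caution when each result supplies the starting point for the next. When seeds are handed between sections of axons under about 4 µm, skipping raises total corrections, probably because small displacements leave the inherited seed outside its axon.

That requires an inherited seed, however, and here every image is seeded afresh. No fill depends on where an axon lay in the previous photograph, and a histogram needs no matching of axons between levels. The gap therefore cannot make a fill fail. The plan is ready: photograph every third section, fill the interiors, and convert areas to diameters with d = 2√(area/π).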